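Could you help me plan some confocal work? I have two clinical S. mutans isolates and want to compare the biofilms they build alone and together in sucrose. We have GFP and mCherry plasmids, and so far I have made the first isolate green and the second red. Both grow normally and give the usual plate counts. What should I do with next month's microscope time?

A quick mixture could credit an isolate with clumping that its plasmid caused. An mCherry construct can aggregate one isolate and spare another, and normal counts say little about shape. This is only sparsely documented, so test your own strains.

Spend the first sessions choosing labels. Make the opposite color of each isolate, then grow all four strains and both parents separately in three or more independent runs. Image at least five sites per sample with a shared, spectrally distinct counterstain and fluorescent dextran for glucan. Score lawn versus clumps, coverage, clump size and thickness. Drop any strain, green or red, that repeatedly differs from its parent beyond replicate variation.

Pair opposite colors from what remains. If everything passes, run both assignments and check that the arrangement tracks the isolate. If no pair survives, switch reporter or vector.

Finally, grow the pair singly and 1:1 at equal total inoculum. Measure height, volume per area and overlap, inspect side views, and judge each partner against the same labeled strain alone.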